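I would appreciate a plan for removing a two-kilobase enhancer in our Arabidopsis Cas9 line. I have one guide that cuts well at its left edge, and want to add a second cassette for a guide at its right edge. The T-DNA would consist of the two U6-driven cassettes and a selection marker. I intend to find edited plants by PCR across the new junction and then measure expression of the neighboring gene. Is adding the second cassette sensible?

Yes. Extra cassettes are a concern in homology-directed knock-ins where one guide already works well, because precise insertions can decline while junction positives stay frequent. That finding has limited support and varies among labs, so check it against a one-cassette control if you later attempt a knock-in. Your T-DNA carries no donor. You want end joining between two separate cuts, and each guide supplies one of them, so use the usual paired design.

1. Confirm that the right-hand guide cuts in your Cas9 line, for example by measuring indels in about twenty transformants. Check both guides for likely off-target sites.

2. Assemble both cassettes in the T-DNA, verify the plasmid, transform by floral dip and select T1 seedlings.

3. Place primers a few hundred bases outside each cut. The deletion will give a product about two kilobases shorter than wild type. Include parental DNA and a water control.

4. Screen a first batch of several dozen plants and expand if positives are scarce. Sequence the short products. A simple deletion has just one new junction, so this read covers the whole repair.

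5. Self several independent positives. A band from a T1 leaf can reflect a somatic event, so confirm inheritance in T2.

6. Choose offspring that retain the deletion and have lost the guide T-DNA. Identify homozygotes by the presence of the deletion product and the absence of a product from primers inside the enhancer, selfing again if necessary. The internal assay matters because the short product can outcompete the intact allele in the flanking PCR.

7. Sequence the inherited junction, then measure the neighboring transcript in at least two independent deletion lines. Grow the parental line alongside them, and use biological replicates and stable reference genes.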